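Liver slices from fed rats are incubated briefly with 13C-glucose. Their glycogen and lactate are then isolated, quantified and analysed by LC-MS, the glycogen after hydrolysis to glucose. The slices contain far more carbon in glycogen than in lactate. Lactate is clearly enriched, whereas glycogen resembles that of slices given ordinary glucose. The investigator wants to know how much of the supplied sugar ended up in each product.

Let a pool contain C moles of carbon, of which T came from pure tracer. With natural abundance b, its measured 13C fraction is [T + b(C − T)]/C. The excess is therefore (1 − b)T/C, or roughly T/C. For equal T, a tenfold larger pool shows a tenfold smaller excess, so flat glycogen establishes only that T is below about C times the detection limit. Estimate T independently. If T/C approaches the control scatter, repeat with 14C-glucose, whose natural background is negligible. Each product's dpm divided by the medium's dpm per nmol of glucose gives incorporation regardless of C.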